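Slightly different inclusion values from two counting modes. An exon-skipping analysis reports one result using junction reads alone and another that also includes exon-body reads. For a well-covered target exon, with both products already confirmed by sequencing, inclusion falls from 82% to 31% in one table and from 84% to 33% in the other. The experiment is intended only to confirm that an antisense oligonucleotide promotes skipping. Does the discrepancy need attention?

No, the two results agree. Both show inclusion falling by 51 percentage points, and with both products confirmed by sequencing, you have good evidence that the oligonucleotide promotes skipping.

A small offset is expected because the modes count slightly different sets of reads. The junction-only estimate uses reads that cross splice junctions, while the other adds reads lying within the target exon, which can only support inclusion. The calculation adjusts for the extra length, but coverage is never perfectly even, so the estimates rarely match exactly. Two points in both conditions has no bearing on your conclusion.

I'd report the junction-only result, since those reads directly show which exons were joined and are less affected by unspliced RNA. If this is rMATS, that is the JC table, and the other is JCEC. The version with exon-body reads is mainly useful when junction coverage is thin, which isn't a problem for your exon. Name the mode in the methods and use it for every sample. The two tables share most of their reads, so there is no reason to average them or present them as independent confirmation.

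For the write-up, you could say: "Antisense oligonucleotide treatment reduced target exon inclusion from 82% to 31%, based on junction reads, and the identities of the included and skipped products were confirmed by sequencing." A plot of inclusion in each sample, or a sashimi plot of control and treated samples, will show it clearly. You can write this up without any further analysis.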